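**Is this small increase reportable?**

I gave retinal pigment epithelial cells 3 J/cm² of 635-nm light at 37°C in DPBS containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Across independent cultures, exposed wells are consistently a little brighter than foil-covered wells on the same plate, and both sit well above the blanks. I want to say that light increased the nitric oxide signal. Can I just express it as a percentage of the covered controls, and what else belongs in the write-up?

**Best answer**

Yes, the ordinary comparison is right here.

This assay can mislead when moving cells into clear buffer removes or changes their fuel. With nothing to respire, they may show no light response, and on succinate the signal may go down. Your exposed and covered wells both had 8 mM pyruvate, which is the recommended starting condition. A modest increase over a healthy baseline is what you would anticipate, so carry on with your present buffer.

1. Work out 100 × (exposed − covered)/covered within each plate and reading time. Summarize across independent cultures with a confidence interval, treating wells on one plate as technical replicates.

2. Show the raw fluorescence beside the percentages so that readers can see the denominator.

3. Include the usual specificity controls. A nitric oxide scavenger should suppress the increase, and illuminating dye without cells should not reproduce it. You need these before attributing the extra brightness to nitric oxide.

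4. State the irradiance and duration. If you want a dose curve, vary the time while keeping irradiance fixed, since gentler illumination can yield more signal per joule. Your dose is probably near the plateau already.

5. Say when you read the plate. Ideally, start straight after exposure and continue for several hours, because the difference can shrink early and return at around an hour and a half. The fluorescent product builds up, so any claim about production rate should come from slopes. A nitric oxide synthase inhibitor will help you test whether the later phase depends on that enzyme.

6. Give the full buffer recipe and confine the claim to those conditions, as the result does not establish what happens in complete medium or an intact retina.

Provided the controls behave and the interval excludes zero, report the increase as you proposed.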